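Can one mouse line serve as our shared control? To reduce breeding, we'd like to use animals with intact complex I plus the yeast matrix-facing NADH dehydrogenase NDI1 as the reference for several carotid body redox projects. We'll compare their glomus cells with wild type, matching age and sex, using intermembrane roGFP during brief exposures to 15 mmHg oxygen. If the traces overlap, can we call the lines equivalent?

Best answer: You would be certifying an added component as inert from a reading taken in just one place. An enzyme that offers a second route through a pathway needn't sit idle because the first is available. It can take over the traffic and shift the origin of a signal, while the reading at your chosen spot stays much the same.

NDI1 appears to override complex I in this way, and it works on the opposite side of the inner membrane from your probe. Overlapping traces would show only that both lines oxidise the intermembrane space. In the matrix, hypoxia lowers reactive oxygen species in wild type but raises them with NDI1, even when complex I is intact. The probable explanation is electron leakage from stalled NDI1, with escaping peroxide imitating the native signal. Against that reference, a perfectly normal matrix response would look like a defect.

Keep true wild types as your control, and judge the NDI1 line with matrix-targeted roGFP. Remove any coexpressed GFP reporter first. For each cell, subtract baseline F400/F484 from the value in hypoxia, confirm recovery, then verify the probe with 0.1 mM hydrogen peroxide. Expect opposite signs in the two lines. To see which enzyme carries the response, image NADH autofluorescence with 1 µM rotenone. The drug prevents a further hypoxic rise in wild type, whereas with NDI1 the rise persists.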